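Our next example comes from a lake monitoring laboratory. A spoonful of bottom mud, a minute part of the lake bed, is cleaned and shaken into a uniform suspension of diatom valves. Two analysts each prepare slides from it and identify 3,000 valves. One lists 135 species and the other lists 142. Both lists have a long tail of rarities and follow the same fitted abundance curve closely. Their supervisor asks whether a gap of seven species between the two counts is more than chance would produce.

The usual approach is to give each count Fisher's logseries variance, roughly α ln 2, and its flaw is that it has no allowance for projecting beyond what was examined. Attach it to a total extrapolated from 1% of a region, and the real standard error will be some three to five times what you claim.

So ask yourselves whether anything has been projected here. Nothing has. The supervisor is comparing two observed counts, of equal size, from one mixed suspension. The size of the lake never enters her question, and Fisher's formula is the right tool.

Let us use it. Solving s = α ln(1 + n/α), with n = 3,000 and s near 138, gives α of about 30. Each count then has a variance near 30 × 0.69, or 21. The slides are independent draws, so we add the variances and take the square root, obtaining about 6.5 species for the standard error of the difference.

A gap of seven is barely more than one standard error. These counts give her no reason to think the analysts perform differently.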